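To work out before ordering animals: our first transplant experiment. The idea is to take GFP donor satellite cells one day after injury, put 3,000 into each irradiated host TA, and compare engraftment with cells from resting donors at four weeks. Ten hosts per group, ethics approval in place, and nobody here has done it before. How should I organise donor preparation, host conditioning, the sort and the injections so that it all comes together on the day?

Settle donor injury first, because it decides your animal order. BaCl2 and cardiotoxin kill satellite cells as well as fibres, and the usual 50 µl leaves few at one day and delays their division. Give donors 10 µl of 1.2% BaCl2 per TA, if approved. Even then, budget only about 1,800 cells per TA, or roughly 17 injured donors for 60,000 cells. Yields vary, so confirm yours before ordering, and check sections for uninjured patches.

Rehearse the sort, then pilot three or four hosts. Split the main experiment over two or three days, each with both groups and fresh donors.

- Use NSG or otherwise GFP-tolerant, histocompatible hosts. One to three days beforehand, give the hindlimb 18 Gy under anaesthesia, shielding the body carefully.
- The day before, injure host TAs with 50 µl of 10 µM cardiotoxin, if your approval covers it. Injure both TAs of that day's donors, timed for harvest 24 hours later.
- On the morning, digest injured and matching resting muscles in parallel with collagenase II and dispase. Allow three to four hours including staining.
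- Sort live GFP-positive, integrin α7-positive, VCAM-positive cells, excluding CD31, CD45 and Sca1, through a 100 µm nozzle. Activated cells are larger, so widen the scatter gate. Collect at least twice what you need.
- Spin, recount and resuspend at 3,000 viable cells per 10 µl. Keep them on ice and inject within an hour, slowly along the TA with a Hamilton syringe, waiting 30 seconds before withdrawing. Have a second person prepare hosts, and alternate coded groups.

At four weeks, fix in paraformaldehyde before freezing, because GFP leaks from unfixed sections. Count GFP-positive fibres and donor Pax7-positive cells at several levels.

Practise with dye in cadavers first, since leakage easily ruins a transplant.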